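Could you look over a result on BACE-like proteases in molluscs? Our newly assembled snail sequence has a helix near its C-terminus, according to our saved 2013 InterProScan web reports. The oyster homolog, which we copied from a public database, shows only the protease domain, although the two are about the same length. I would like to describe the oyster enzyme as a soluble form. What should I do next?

Web reports from that era could lack helix predictions whenever the query matched UniProt exactly, apparently for licensing reasons. Novel sequences escaped this, which could explain your whole contrast.

Give both originals to standalone TMHMM and SignalP before claiming solubility. If you can only use InterProScan, disable precalculated lookup. Failing that, make one conservative substitution in a copy of the oyster sequence, away from termini, hydrophobic stretches and catalytic motifs, and resubmit. Renaming it will not force recalculation. Record the edit, and use the original elsewhere. A restored C-terminal helix supports anchoring.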